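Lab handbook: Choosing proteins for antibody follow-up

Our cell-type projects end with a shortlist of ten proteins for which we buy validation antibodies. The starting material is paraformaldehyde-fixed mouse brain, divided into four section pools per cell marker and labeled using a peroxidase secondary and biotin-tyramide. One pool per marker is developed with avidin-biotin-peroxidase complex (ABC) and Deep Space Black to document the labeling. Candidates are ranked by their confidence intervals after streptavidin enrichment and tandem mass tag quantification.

Most people would first rank candidates using only the three undeveloped pools, assuming that avidin and precipitate have spoiled the fourth. That pool generally remains usable. Losing it widens two-group 95% intervals by about 30%, which can push good candidates off the shortlist.

1. Label all pools identically, alongside a no-primary control that reveals background. Begin near 3 µM biotin-tyramide and adjust for contrast, since darkness alone does not show specificity.
2. Apply 3% hydrogen peroxide for an hour and wash, so leftover peroxidase cannot develop the chromogen.
3. Give one pool per group 30 minutes in ABC, wash and develop. Balanced staining prevents confounding. Image without permanent mounting so you can retrieve the sections.
4. **Lyse every pool separately, including the developed ones.** Sonicate in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate, then allow a full hour at 99 °C. This probably denatures avidin and uncovers the biotin, so do not soften it.
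5. Clarify and match protein inputs to make captures comparable. Reduce, alkylate and dilute to 2% SDS, then bind to streptavidin beads, wash and digest in place.
6. Randomize pools to individual channels and log their staining status, so any effect can be traced.
7. **Confirm agreement before ranking.** Developed pools should join their groups in principal component analysis and a clustered heatmap. Examine raw signal totals too, because normalization can hide poor recovery. If stained-to-unstained log ratios consistently exceed the scatter among unstained pools, add a staining covariate or remove those samples.
8. Rank using all accepted pools. Count pools from one animal as technical replicates, because they say nothing about variation between mice.

This practice rests on limited evidence, so inspect each shortlisted protein for a staining shift before ordering. Run your own stained and unstained comparison before changing chromogen, mounting permanently, lysing more gently or working far below milligram inputs.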